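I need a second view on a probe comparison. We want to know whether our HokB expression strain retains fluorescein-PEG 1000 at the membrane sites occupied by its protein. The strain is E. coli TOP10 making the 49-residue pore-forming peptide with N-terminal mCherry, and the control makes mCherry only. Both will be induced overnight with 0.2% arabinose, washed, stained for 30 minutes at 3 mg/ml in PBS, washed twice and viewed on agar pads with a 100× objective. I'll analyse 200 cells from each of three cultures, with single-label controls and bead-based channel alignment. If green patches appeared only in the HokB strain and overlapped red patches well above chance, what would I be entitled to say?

Let's draw what we would have: red patches marking the fusion protein, and green patches marking probe that survived two washes. Our question is whether those positions coincide in this strain, and the experiment measures that directly.

We might first worry that mCherry, at roughly five times the length of HokB, drives the clustering. It could influence localisation, and soluble mCherry would not reveal an effect that needs a membrane anchor. But the strain we are asking about makes the fusion. Even if the tag helped create every cluster, the probe would still be retained where that protein sits. The concern only matters if we extend the claim to untagged HokB.

Next, could the green signal come from the red patches themselves? Concentrated mCherry can give some green signal, which would overlap perfectly. Our unstained fusion cells, imaged at the same settings, measure exactly that, while the beads deal with channel displacement. Patches clearly above that background are therefore attributable to the probe.

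Finally, PEG 1000 crosses an intact outer membrane poorly, and overnight HokB expression may damage the envelope. Better access could thus contribute to the difference between strains. Access alone would tend to give diffuse or rim staining that washes away, so matching patches still imply local retention. We just cannot tell whether the probe is held by a pore, a protein cluster or locally altered envelope, since our resolution is roughly 250 nm.

So, with the patches lying at the cell periphery, we can say that the mCherry-HokB strain retains fluorescein-PEG 1000 at the membrane sites occupied by its fusion protein, within optical resolution, and that mCherry alone does not produce this retention. That answers the question posed. Claims that PEG lodges inside pores, that the stained cells are viable or that untagged HokB behaves identically would need separate evidence.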